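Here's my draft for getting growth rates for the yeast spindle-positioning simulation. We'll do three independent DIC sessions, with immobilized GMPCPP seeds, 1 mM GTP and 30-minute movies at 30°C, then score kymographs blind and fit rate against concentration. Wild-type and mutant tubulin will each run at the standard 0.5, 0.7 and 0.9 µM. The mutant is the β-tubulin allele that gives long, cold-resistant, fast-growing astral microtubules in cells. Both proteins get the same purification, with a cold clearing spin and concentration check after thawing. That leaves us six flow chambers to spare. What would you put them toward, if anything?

The cold spin is there to remove aggregates, but it also pellets any polymer that survives chilling, which could cost more mutant protein than wild type. Measuring concentration afterward covers that loss. The GMPCPP seeds supply the same template to both proteins, and sparse immobilized seeds consume very little tubulin. Chamber walls can adsorb protein at these low concentrations, though I have no reason to expect that to differ by allele. DIC avoids any complications from labels.

Warming to 30°C with GTP is less innocent. It permits growth from seeds, but it also permits nucleation throughout the solution. The standard concentrations suit wild type, whose unseeded oligomers mostly fall apart. A mutant that makes long, cold-resistant, fast-growing microtubules may stabilize those oligomers too, and nucleate on its own at 0.5 to 0.9 µM. The cellular phenotype could depend on other proteins, so this is only a risk, but it points in the worrying direction.

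If that happens, unseeded polymer would clutter the field and draw down free tubulin after the concentration had been checked. The loss would probably be greatest at 0.9 µM, flattening the fitted slope and giving the simulation a falsely low assembly rate constant. Three sessions would reproduce that bias, and blind scoring would not remove it. Much of the polymer could also float above the focal plane, so usable kymographs would not exclude it.

I would therefore spend the spare chambers on a mutant pilot before the first full session. Three would run with seeds at 0.5, 0.7 and 0.9 µM for the full 30 minutes, while I looked for unseeded microtubules at and above the surface and compared early with late growth rates. If the solution stays clear and rates hold steady, the draft goes ahead unchanged. If free polymer appears or growth slows, I would use the remaining three chambers to find a lower range, perhaps 0.2, 0.3 and 0.4 µM, then run the mutant sessions at three concentrations that give steady, seed-only growth, keeping wild type at its standard series.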